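A mass spectrometrist would naturally assume that a chlorine signal tracks the lead reagent ions that generate it. Yet phosphorus depletes those ions more than it lowers the signal, probably because the resulting lead phosphate ions still react. Normalising then overestimates chlorine.

Similarly, the inhibitor CHIR99021 can reduce the amount of its target kinase, so a blot's phosphorylated-to-total ratio climbs without any extra phosphorylated protein. In each case, a loss below the fraction bar looks like a gain above it.

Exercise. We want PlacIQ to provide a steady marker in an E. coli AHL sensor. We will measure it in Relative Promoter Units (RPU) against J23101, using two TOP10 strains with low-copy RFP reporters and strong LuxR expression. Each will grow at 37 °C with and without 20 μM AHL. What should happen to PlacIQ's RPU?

Solution. The divisor is treated too, so the ratio reports its response as well as the sample's. J23101 stands where the reagent ions and total kinase stood. Which promoters respond cannot be deduced, but J23101 is known to be susceptible and PlacIQ is unaffected. Expect RPU to rise, perhaps four- to fivefold, wrongly disqualifying a steady marker.

LuxR and AHL together can repress J23101, by roughly 78% at this dose, so the reference must never have both. Divide both PlacIQ synthesis rates by that of J23101 with LuxR and solvent alone, and the two values should agree. Use the dosed reference only to estimate repression, as 1 − (rate with AHL)/(rate without).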